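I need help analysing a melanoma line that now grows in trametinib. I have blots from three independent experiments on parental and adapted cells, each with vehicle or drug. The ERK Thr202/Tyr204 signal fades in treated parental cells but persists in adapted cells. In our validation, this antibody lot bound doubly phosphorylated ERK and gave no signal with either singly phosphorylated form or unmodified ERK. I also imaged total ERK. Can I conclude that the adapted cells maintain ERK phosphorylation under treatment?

Quantify the blots you have, comparing phospho-ERK/total ERK in each treated sample with its own vehicle control. A Western is adequate for this question.

A steady band at neighbouring sites can mislead when the antibody binds both singly and doubly phosphorylated protein, because a gain in one can cover a loss in the other. Those forms then need separating by mass. Your validation shows that only the double form produces signal, so that cancellation cannot explain your result.

1. Select unsaturated images. Confirm with a lysate dilution series that both antibodies respond linearly at the amount you loaded.
2. Inspect the membranes for uneven transfer, and use a total-protein stain or loading control to check the lanes.
3. Measure the phospho-ERK and total ERK bands with consistent boxes and local background subtraction. Handle the ERK1/ERK2 doublet the same way throughout.
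4. Divide phospho signal by total ERK signal in every lane.
5. Divide each treated value by the vehicle value for the same line on the same membrane. Compare the vehicle values between lines too, since adaptation may have altered the baseline.
6. Plot all three independent experiments. Compare log fold changes between lines, pairing by experiment, and give a confidence interval. Repeated lanes from one lysate count as a single biological replicate.
7. Confirm from your records that both lines received the same drug stock, dose and exposure time. The parental response then serves as your positive control for drug activity.

If the adapted ratio stays near one while the parental ratio consistently falls, conclude that the adapted cells maintain doubly phosphorylated ERK at this dose and time. That fits their growth in trametinib, although it does not identify the mechanism. An ordinary dose-response blot with the same antibody will show how far their sensitivity has shifted.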